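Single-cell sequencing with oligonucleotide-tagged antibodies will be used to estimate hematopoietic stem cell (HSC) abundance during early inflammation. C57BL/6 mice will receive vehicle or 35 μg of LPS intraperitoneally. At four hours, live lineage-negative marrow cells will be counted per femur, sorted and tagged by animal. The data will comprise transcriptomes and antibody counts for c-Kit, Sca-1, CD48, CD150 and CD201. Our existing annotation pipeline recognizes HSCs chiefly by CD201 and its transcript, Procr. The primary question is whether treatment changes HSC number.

Both Procr RNA and CD201 protein decline markedly in HSCs by four hours after LPS, although the conventionally defined pool keeps its size. The existing pipeline would relabel responding cells, and agreement between RNA and protein would make the false loss look convincing. Neither feature will contribute to annotation.

HSCs will instead be lineage-negative singlets whose antibody signals are c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, with thresholds shared across animals. The primary endpoint will be their fraction of each mouse's retained lineage-negative cells, multiplied by its lineage-negative count per femur.

Secondary endpoints within that population will be Procr expression, CD201 signal, percentage positive and the size of each CD201 subset. An isotype control will guide the threshold. Redistribution between subsets without a change in their sum will be interpreted as marker regulation.

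Because the definition's stability has little independent confirmation, we will compare Sca-1 and c-Kit distributions between arms. Shifts accompanied by a changed total will prompt reanalysis without Sca-1 to assess progenitor contamination. Conclusions will cover only phenotypic HSCs at this dose and time in this strain.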